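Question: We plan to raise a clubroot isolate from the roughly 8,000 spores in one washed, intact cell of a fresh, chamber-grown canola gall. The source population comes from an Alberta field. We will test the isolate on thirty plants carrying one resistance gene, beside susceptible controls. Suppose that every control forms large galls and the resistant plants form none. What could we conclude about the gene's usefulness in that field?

Model answer: Weak inoculum would be the first suspicion, but the heavily galled controls exclude it.

The conclusion would rest on many propagules with one small place of origin. Such a group can descend from very few founders, so its size is no assurance that it covers the population.

Here the 8,000 spores probably belong mostly to one genotype, and infection of seedlings may reduce diversity further. Races that overcome the gene could sit in neighbouring cells and never enter the test. We would risk recommending a variety that fails in the field.

We could conclude only that the gene resists this isolate. An isolate from one intact, washed cell is usually nearly pure, with mixed SNP calls of about 1% or less even when its parent exceeds 90%. Once verified, it is good material for resistance testing, and it is far easier to establish than a single-spore isolate. We should therefore raise several per gall, since one population can yield three or four races. Sequence each and the parent to at least 40× with identical filters, re-isolate any above about 1%, and test the accepted isolates separately against the gene.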